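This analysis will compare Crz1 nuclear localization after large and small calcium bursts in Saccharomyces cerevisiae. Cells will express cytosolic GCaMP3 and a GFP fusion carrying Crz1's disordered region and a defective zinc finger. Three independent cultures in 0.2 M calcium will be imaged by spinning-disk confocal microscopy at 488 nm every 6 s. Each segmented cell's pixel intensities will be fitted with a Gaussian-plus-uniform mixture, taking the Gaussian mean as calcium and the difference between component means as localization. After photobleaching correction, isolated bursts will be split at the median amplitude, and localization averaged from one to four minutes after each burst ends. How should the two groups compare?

Large bursts should be followed by greater average nuclear localization than small ones. More calcium activates more calcineurin, which dephosphorylates Crz1's disordered region, favouring import and slowing export. That region carries the necessary regulatory signals, so the reporter should shuttle despite its defective zinc finger. Rephosphorylation and export take minutes, allowing the response to outlast the burst.

Both reporters appear in the same channel, however, so we should ask whether a bright calcium burst could itself be scored as localization. For this to create the difference, calcium fluorescence would have to enter the localization estimate during the period being averaged. The signals are separated in space: GCaMP3 brightens the cell broadly, shifting the main Gaussian population of pixels, whereas nuclear Crz1 produces a small, bright tail captured by the uniform component. Subtracting the means largely cancels a shared rise. They are also separated in time. Any imperfect fitting will be worst during the burst, but the averaging window begins a minute, or ten frames, after it ends. GCaMP3 dims within roughly a second of calcium falling, and using isolated bursts keeps neighbouring events out of the window.

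In the other direction, Crz1 entering the nucleus slightly dims the cytoplasm and lowers the calcium estimate. This is a modest, slow change that mostly follows the sharp peak used to classify the burst, so it should move few events across the median.

The straightforward reading therefore holds. Individual responses will be noisy and the groups will overlap, so we will calculate the large-minus-small difference within each culture and treat the three cultures as replicates. We expect higher mean localization one to four minutes after the large bursts, and will read this as a stronger Crz1 response following larger calcium signals.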